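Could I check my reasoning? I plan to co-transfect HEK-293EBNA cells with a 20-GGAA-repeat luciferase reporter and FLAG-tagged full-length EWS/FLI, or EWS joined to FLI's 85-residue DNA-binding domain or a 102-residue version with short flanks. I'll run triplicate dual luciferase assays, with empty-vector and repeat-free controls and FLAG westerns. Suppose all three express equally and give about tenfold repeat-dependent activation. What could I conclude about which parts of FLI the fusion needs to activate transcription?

You could conclude that, when fused to EWS, the 85-residue domain is enough to activate a GGAA-repeat reporter in these cells. You couldn't yet conclude that it is all of FLI that the fusion needs at its real target genes.

Your controls make the narrow claim sound. The repeat-free reporter ties activation to the GGAA sequence, the empty vector ties it to your protein, and equal expression means that a weak construct isn't simply being rescued by greater abundance.

What I keep coming back to is whether the plasmid asks as much of the protein as a chromosome does. For that difference to matter, the deleted residues would have to help with a step that the reporter bypasses, and here that is quite plausible. Your reporter is present in many copies, is only loosely and irregularly chromatinised, and has its repeats next to the promoter. In Ewing sarcoma, the fusion must occupy repeats in nucleosomal DNA, open and maintain them as enhancers, and often act on distant promoters. Residues flanking the domain could stabilise binding or assembly on those repeats, and transient overexpression could hide their loss.

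Nor does this cancel out because all three constructs share the assay. An undemanding test tends to make a partly defective protein look normal, so equal tenfold activation is what you could see whether the flanks are dispensable or essential at native genes.

To separate those possibilities, I'd knock down endogenous EWS/FLI in a Ewing line such as A673 and rescue with knockdown-resistant versions of each construct at near-endogenous levels. Then measure repeat-driven targets such as NR0B1, ideally with RNA-seq and an occupancy assay. If the 85-residue version rescues like full length, the broader claim is earned. If the 102-residue version rescues and the shorter one fails, the flanks do something that your reporter missed.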